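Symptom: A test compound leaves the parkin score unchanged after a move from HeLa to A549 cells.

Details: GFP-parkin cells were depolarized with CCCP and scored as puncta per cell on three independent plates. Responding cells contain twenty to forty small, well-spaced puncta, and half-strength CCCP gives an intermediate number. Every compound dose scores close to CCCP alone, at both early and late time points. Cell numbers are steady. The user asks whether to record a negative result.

Diagnosis: Counting can conceal inhibition when cells collect parkin into one or two large bodies, which become smaller and fainter without disappearing. Such cells need area and punctum-to-cytoplasm intensity measurements. Your cells form many distinct puncta, and a weaker stimulus lowers their number, so the score can register a partial response.

Action: Keep the existing analysis. Record that the compound had no detectable effect on recruitment at the doses and times tested, and give the difference from CCCP alone with its confidence interval across plates.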